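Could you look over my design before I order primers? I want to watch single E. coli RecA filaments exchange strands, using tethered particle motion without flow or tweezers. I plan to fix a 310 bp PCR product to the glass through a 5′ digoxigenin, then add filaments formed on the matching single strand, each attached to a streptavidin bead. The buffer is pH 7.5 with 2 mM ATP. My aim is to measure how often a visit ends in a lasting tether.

Change the target first, because a short blunt duplex will almost never react under those conditions. Keep the anchored 310-nucleotide strand fully complementary to the invader, but use nested primers to make a 236-nucleotide outgoing strand that covers only its middle. The 37 exposed nucleotides at each end probably help invasion begin. Anneal the two purified strands and gel-purify the hybrid, since bare anchor strands could catch beads without exchange. Expect roughly 10–20% of encounters to give wash-resistant tethers, and check that omitting RecA leaves only a few percent at most.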